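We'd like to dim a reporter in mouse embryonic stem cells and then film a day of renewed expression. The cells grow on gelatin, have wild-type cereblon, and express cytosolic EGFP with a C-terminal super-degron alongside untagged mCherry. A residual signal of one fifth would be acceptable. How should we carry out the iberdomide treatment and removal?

People usually fear that mouse cereblon is too weak, but your target is soluble tagged EGFP, which it degrades well. I would concentrate on the fact that your observations begin after the drug is withdrawn. Any surplus that adds little during exposure may still matter afterwards, perhaps by lingering in the cells.

If you chose 0.1–1 μM, your film would show brightening at 3 h and fading by 6 h, which you could easily blame on bleaching. Repeating the wash at 2 h apparently does not prevent this.

Lasting recovery depends on the concentration you start with. Give 10 nM for about 6 h, which is almost as fast and should leave less than your one fifth. Rinse into drug-free medium, treating vehicle wells alike. Expect roughly 70% of baseline by 3 h and 65–80% at 24 h. Before filming, compare normalised EGFP at 3, 6 and 24 h, and if it slips, try 3 nM before adding washes.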